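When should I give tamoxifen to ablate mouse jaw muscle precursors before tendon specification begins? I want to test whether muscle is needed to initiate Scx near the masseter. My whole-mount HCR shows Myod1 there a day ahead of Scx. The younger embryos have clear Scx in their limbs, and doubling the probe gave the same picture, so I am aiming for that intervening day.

That window may not exist. Fixed whole mounts can overlook weak early Scx in facial mesenchyme, and neither positive limbs nor doubled probe makes the negative trustworthy. You could end up testing maintenance instead of initiation.

Before scheduling injections, freeze unfixed heads, section serially through the jaw, fix on the slide, and repeat HCR for both genes with no-probe controls. Include your supposedly negative age and go younger until sections are blank. Time ablation to finish before Scx appears there. If both genes emerge together, you have no demonstrated window.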